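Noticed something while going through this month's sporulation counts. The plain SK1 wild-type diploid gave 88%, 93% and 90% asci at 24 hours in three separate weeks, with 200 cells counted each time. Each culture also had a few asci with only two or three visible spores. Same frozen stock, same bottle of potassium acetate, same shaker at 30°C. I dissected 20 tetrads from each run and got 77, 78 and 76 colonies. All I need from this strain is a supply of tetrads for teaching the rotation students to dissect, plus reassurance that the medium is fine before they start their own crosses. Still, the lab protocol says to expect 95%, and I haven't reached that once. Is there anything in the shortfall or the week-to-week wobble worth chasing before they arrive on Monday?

No, there's nothing worth chasing. Your strain and medium are both working well.

With 200 cells counted at around 90% sporulation, sampling alone gives a 95% margin of about four percentage points either way, so 88%, 93% and 90% are just what identical cultures would produce. Your average is a little below the protocol's 95%, but about 90% at 24 hours is healthy for SK1, and people can differ by that much in how they score buds and immature asci. A few asci with two or three visible spores are normal too, since some cells package fewer than four and one spore often hides behind the others.

The dissections are your best reassurance. You recovered 231 colonies from 240 spores, or 96% viability, which is what a good wild type should give.

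For Monday, use the same stock, acetate and shaker, and prepare a culture as usual. You can do it ahead, because the asci will be fine for teaching after a week or two in water at 4°C. Digest a fresh aliquot on the day and dissect a few yourself first, so the students start with tetrads that come apart easily.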